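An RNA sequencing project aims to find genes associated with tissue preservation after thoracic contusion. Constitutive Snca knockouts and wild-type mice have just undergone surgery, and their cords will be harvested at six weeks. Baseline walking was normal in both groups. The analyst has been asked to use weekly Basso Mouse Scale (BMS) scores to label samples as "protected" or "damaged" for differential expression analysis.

**1. Can the walking scores supply those labels?**

They could reverse them. Knockouts may preserve more axons and move just as much, yet rate about two points worse. The likely reason is that injured cords need dopamine drive that these mice provide poorly.

**2. How can the team investigate while the animals are alive?**

Instead of excluding dopaminergic compounds, stimulate D1/D5 receptors directly. On days 7 and 14, have the same blinded observers rate both genotypes just before and 15 minutes after intraperitoneal SKF-81297 at 1 mg/kg. Compare post-minus-pre differences, and measure movement over 10 minutes on and off drug. A reversible, knockout-specific rise without increased movement suggests that circuits survived but were insufficiently driven. The supporting evidence is preliminary, so verify the response against randomized vehicle groups, which also help reveal lasting drug effects.

**3. What should the expression analysis use?**

Define preservation from axon and neuron counts within about 600 µm of the epicentre, in matched animals if necessary, considering each sex. Keep untreated BMS and drug response as separate functional variables.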